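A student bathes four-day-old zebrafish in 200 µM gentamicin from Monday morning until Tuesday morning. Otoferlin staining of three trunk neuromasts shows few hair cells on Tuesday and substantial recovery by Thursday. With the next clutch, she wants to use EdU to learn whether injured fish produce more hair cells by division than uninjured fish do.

1. What would most people try first, and what is the risk?

They would start EdU on Tuesday, after rinsing. Injured and uninjured fish may then label equally despite good regeneration.

2. Why might that happen?

Precursors probably finish replicating their DNA during the exposure, leaving their offspring unlabeled. This is inferred from kinetics and sparse evidence. Comparing early and late pulses would test it.

3. What should she do?

She should include 500 µM EdU throughout the gentamicin day, give controls EdU only, and count labeled hair cells after 48 hours in plain medium.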